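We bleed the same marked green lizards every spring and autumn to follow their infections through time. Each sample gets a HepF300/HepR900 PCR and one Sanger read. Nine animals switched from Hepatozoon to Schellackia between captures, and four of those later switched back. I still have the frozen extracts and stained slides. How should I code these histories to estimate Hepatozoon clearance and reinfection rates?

Code every capture with a Schellackia read as "Hepatozoon state unknown". Your primers preferentially copy Schellackia in mixed infections, so acquiring it can erase a continuing Hepatozoon infection from the trace. Taken literally, those switches could create both false clearances and false reinfections.

Next, test the extract from each such capture by hemogregarine-specific PCR or melt-curve qPCR. Enter "infected" if that test is positive or the matching slide shows gamonts. Enter "not detected" only when the molecular test is negative. Leave the remaining states unknown when estimating transition rates.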